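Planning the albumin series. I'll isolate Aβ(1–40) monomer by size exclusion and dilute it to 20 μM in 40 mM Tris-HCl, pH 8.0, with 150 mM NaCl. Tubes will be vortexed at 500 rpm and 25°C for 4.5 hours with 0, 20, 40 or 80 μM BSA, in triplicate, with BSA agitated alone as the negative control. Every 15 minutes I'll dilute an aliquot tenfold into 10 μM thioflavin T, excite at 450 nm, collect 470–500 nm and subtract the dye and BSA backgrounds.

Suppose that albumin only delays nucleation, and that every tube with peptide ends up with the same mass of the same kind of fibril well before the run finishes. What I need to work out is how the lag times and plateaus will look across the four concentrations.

The concentrations that matter for the readout are those after dilution: 2 μM peptide, about 10 μM thioflavin T, and 0, 2, 4 or 8 μM BSA. Albumin binds the dye, so it could lower the plateau even with identical fibril mass, and subtracting a blank would not correct that.

However, the binding is fairly weak. Taking a rough dissociation constant of 50–100 μM, 8 μM BSA would hold only about 7–12% of the dye. The fibrils take little themselves, since there are several peptides per dye site, leaving around 9 μM free. With fibril sites binding in the low micromolar range, the signal would fall by only a few percent. Even a pessimistic 10 μM constant for albumin leaves about 7 μM free, costing roughly a tenth of the signal. Halving the plateau would require much tighter binding or extensive masking of the fibril surface, and neither seems likely after tenfold dilution. Fluorescence from albumin-bound dye should subtract well, provided each blank matches its BSA concentration.

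Sampling is the other limit. Readings every 15 minutes will resolve delays of half an hour or more, but neighbouring concentrations could look alike if their lags differ by less than one interval. Your 19 or so aliquots should also remove only a modest fraction of each tube, so that agitation stays comparable.

On your assumptions, expect sigmoidal curves with the shortest lag without BSA and progressively longer lags at 20, 40 and 80 μM, though not necessarily in proportion to concentration. All four should reach approximately the same corrected plateau, with at most a slight dip at the highest BSA, while BSA alone stays flat. Any constant scaling of fluorescence would leave the normalised lag times unchanged. Adding BSA to finished fibrils just before reading would measure any small dip directly.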